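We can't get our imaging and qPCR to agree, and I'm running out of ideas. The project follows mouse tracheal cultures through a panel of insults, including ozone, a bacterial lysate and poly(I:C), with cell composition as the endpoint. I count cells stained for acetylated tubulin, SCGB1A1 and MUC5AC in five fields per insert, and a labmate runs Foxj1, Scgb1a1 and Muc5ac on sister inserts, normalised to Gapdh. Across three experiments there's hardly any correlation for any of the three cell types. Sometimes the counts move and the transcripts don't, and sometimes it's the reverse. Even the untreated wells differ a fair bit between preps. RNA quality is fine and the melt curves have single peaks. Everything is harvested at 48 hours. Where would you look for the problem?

My best bet is that 48 hours is too early for composition to have changed much, so you're correlating noise with short-term gene regulation. Foxj1 and Scgb1a1 transcripts can fall in stressed cells that still stain, and new ciliated cells take several days or more to appear. MUC5AC staining can even drop as its transcript rises, because stimulated cells release their mucin.

After timing, I'd look at these, in order:

1. Five fields may be too few. These cultures are patchy, and MUC5AC cells are usually rare in untreated mouse cultures. Tile the membrane or take 15 to 20 preset positions, counting blind. Report cells per area as well as percentage of nuclei, so that cell loss shows up.

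2. Prep and insert variation may swamp the effects. Express each result relative to its own prep's untreated wells, with at least three inserts per condition, and standardise seeding density and culture age, ideally at least 14 days at air-liquid interface. You can also halve each membrane, fixing one half and lysing the other.

3. Gapdh may be shifting with the insults. Try the geometric mean of two or three references, such as Hprt, Tbp and Rplp0, after checking their stability.

Your existing data should help separate these. Compare counts between fields and between replicate untreated inserts. If they differ as much as your treatments do, sampling needs fixing first. Then plot raw Gapdh Ct by treatment at equal RNA input, where a consistent shift approaching a cycle makes it suspect.

Next, run one insult with harvests at days 2, 7 and 14 on halved membranes. Include IL-13 at 10 ng/ml for a week or two as a positive control, which should raise MUC5AC by both methods. If that agrees and the insults still don't, the mismatch is probably biological. In that case, use the counts for composition and report the qPCR separately as cell state.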